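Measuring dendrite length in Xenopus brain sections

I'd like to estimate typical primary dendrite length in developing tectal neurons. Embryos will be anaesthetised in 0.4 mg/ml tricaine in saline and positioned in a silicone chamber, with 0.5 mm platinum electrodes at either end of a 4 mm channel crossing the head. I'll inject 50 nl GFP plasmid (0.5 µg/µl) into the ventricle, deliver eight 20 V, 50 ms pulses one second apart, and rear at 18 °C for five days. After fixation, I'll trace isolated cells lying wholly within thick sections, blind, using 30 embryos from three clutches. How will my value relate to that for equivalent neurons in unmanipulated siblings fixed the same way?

The first thing to weigh is whether the pulses injure the brain enough to alter later growth. Twenty volts across 4 mm is nominally 50 V/cm, applied for a total of 0.4 seconds, with time for heat to dissipate between pulses. That is a mild regime for embryonic electroporation, and the electrodes sit at the channel ends, keeping the worst local pH changes and bubbles away from the tissue. A few cells may die, but shifting typical dendrite length would require lasting damage to the survivors or their surroundings. With five days of recovery, during which most of the dendritic growth you measure will occur, that is unlikely. Brief tricaine exposure and ordinary GFP expression should likewise have little effect.

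The other issue is which cells you sample. Ventricular delivery favours progenitors and their recent offspring, so labelled neurons may be younger than the tectal average, but that does not affect a comparison with equivalent neurons. Requiring cells to lie wholly within a section also favours compact ones. This would matter if their extent through the section approached its thickness. Young tectal primary dendrites are roughly tens of micrometres long, so sections of around 100 µm or more, cut along their main direction of growth, should keep that bias modest. The fraction of cells you reject as truncated will give you a useful indication.

I would expect your value to be about the same as that for equivalent neurons in unmanipulated siblings, with no substantial shortening or lengthening caused by the procedure. Fixation shrinkage applies to both and so cancels in this comparison. Report the result as fixed-tissue primary dendrite length, giving the developmental stage and section thickness.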